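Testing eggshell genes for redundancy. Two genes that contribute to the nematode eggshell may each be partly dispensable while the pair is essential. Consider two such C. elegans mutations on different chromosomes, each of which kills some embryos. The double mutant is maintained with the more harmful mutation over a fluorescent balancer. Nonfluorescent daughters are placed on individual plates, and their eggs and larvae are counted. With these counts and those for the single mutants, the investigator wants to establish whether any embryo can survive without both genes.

Complete lethality should be confirmed through a second balancer before it is assigned to the genes. Homozygotes can show different viabilities depending on the balancer their parents carried, and replicates from one stock all share any such bias.

The precedent comes from DNA repair. Combining him-6 with mus-81 or slx-1 gives no survivors when him-6 is kept over nT1, but about 15–20% when the other mutation is kept over hT2, which is therefore preferred for those strains. The cause is unknown, direct evidence is sparse, and background effects remain possible. Eggshell mutants need their own test.

Build a second outcrossed stock, preferably balancing the other locus, or identify double homozygotes by genotyping the offspring of unbalanced heterozygotes. For each route, divide hatched eggs by eggs laid, using first-generation homozygous mothers. Compare this fraction with the product of the single-mutant viabilities. Also attempt to grow a balancer-free line, genotype its survivors, and repeat with another allele.

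If the routes conflict, publish both and favor the one these checks support. A zero from a single route should name the balancer as a possible contributor.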